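An empty ampulla, the upper stretch of a mouse's oviduct, is usually taken to mean no ovulation overnight. Yet some stressed mice have eggs further down, probably because they ovulated early and the eggs moved on before morning.

T cells make the marker CD69 when their receptors are stimulated. A sensitive receptor leads at four hours, but the marker approaches a ceiling, and a weaker receptor can draw level overnight. In both cases, waiting erases the evidence.

**Exercise.**

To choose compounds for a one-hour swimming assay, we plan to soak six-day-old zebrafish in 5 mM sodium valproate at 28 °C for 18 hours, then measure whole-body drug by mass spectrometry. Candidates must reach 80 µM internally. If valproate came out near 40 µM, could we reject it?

**Solution.** One late sample is representing an earlier state, which a living system has had time to undo. The overnight extract corresponds to the morning dissection or the overnight stain. Unlike CD69, though, drug can decline rather than level off, possibly through metabolism, so we might reject a usable compound.

A constant bath does not guarantee an internal plateau. Valproate can run about 1 : 3 : 1 at five minutes, one hour and 18 hours, reaching only 2.5% of the bath before dropping below 1%. Laboratories' results are mixed, so check those three times, pooling at least six larvae per sample on three days. Judge the candidate by its one-hour value.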